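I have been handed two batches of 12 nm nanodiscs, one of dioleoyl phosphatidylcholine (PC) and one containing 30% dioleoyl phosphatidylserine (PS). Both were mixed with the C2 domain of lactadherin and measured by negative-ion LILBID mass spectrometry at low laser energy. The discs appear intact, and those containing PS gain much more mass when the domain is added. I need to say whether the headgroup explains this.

Should I distrust a headgroup explanation? I would if I were counting lipids left on scaffold monomers after disrupting the discs. There, dioleoyl PC and PS give nearly equal counts, perhaps because the scaffold mainly touches tails. But these discs are intact, and the added mass is a protein that recognizes PS headgroups at the membrane surface. Scaffold retention does not enter into it. I will subtract each disc's mass without the domain, divide the gain by the domain's mass, and report a preference for PS once replicates agree.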